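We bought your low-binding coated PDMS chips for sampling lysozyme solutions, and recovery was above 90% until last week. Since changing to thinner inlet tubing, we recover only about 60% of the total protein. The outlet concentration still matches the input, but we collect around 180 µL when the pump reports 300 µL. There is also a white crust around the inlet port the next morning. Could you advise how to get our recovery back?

Your missing protein is most likely leaking out at the inlet. The outlet concentration is unchanged, and 180 µL out of 300 µL accounts for the 60% recovery, so the coating appears to be doing its job. The thinner tubing probably no longer seals in the port, and the white crust is dried buffer salt and protein.

The simplest fix is to return to the original tubing. If you need the smaller dead volume, choose tubing with the original outer diameter and a narrower bore, or connect the thin line to a short piece of the original using a reducing union. For a push fit, the tubing should be slightly wider than the hole, typically by 10 to 20%. Rinse off the crust with deionised water, dry the surface, cut the tubing cleanly and insert it straight. Stop short of the channel floor, since pressing against it blocks flow and forces liquid back out.

To check the repair, prime the system fully, then pump 300 µL of buffer at your usual rate with a piece of dry tissue against the inlet. Collect into a preweighed, covered tube. The tissue should stay dry and the tube should gain about 300 mg.

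If the port still weeps with the original tubing, look under magnification for a split in the PDMS, and check for a blockage or kinked outlet line raising the pressure. A split port is best dealt with by using a fresh chip, as glue or heat curing could affect the coating. If the port is dry but the volume remains low, disconnect the chip and weigh what the tubing delivers directly. A shortfall there points to a leaking syringe connection, an incorrect syringe diameter setting, or trapped air compressing behind the narrower tubing.

Once you collect the full volume, repeat one lysozyme run, and recovery should be back above 90%.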